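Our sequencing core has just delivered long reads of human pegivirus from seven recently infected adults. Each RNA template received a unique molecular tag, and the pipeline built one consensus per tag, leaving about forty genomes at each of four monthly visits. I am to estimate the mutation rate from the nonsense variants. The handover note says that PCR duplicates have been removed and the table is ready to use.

Tags tell me that two sequences came from different molecules, but those molecules may still have inherited one mutation. Genomes with stops can persist, possibly through proteins supplied by intact genomes, although these reads cannot establish that mechanism. With only 160 genomes per person, an ordinary polymerase error is very unlikely to be sampled twice independently. The relevant depth is molecules, however many reads there are.

My first pass will check for APOBEC3-type guanine-to-adenine excess at tryptophan codons. Any edited targets get a separate rate, and their repeats stay separate unless there is evidence of common descent.

For everything else, I will call single-base stops against the founder consensus, combine all four months, and keep one event per person, lineage, position and substitution. That total is N. Every tagged genome still contributes its possible stop-creating substitutions at these sites to T.

Then μ = 3N/T, assuming equal substitution rates. My report will include exact Poisson limits, the repeats and the per-molecule estimate for comparison. Reverse transcription errors survive tagging, so some upward bias probably remains.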